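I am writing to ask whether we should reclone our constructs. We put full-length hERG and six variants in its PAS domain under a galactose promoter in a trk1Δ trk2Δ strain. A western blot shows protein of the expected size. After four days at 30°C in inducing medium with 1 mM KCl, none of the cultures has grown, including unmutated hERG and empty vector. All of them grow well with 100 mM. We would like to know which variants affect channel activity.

Yeast carrying functional hERG still needs several millimolar potassium, so flat curves at 1 mM say nothing about your clones. The channel shifts the requirement only a little, and its benefit shows just under the concentration at which the host manages alone. That usually means 5–10 mM. Raise the potassium before recloning anything.

Take the unmutated construct and empty vector from 100 mM precultures and wash them well. Start them at OD 0.05 in your own inducing base, held at pH 6.0 with a potassium-free buffer, containing 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 mM KCl. Follow them for four to five days at room temperature, returning to 30°C only once you have verified rescue there.

For each concentration, calculate the slope of ln(blank-corrected OD) against time for hERG minus that for vector. Adopt the level with the greatest consistent difference and almost no vector growth, probably near 7.5 mM. Not every laboratory sees the same rescue, so establish this separation yourself before scoring the six variants, and include a known dead allele when you do.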